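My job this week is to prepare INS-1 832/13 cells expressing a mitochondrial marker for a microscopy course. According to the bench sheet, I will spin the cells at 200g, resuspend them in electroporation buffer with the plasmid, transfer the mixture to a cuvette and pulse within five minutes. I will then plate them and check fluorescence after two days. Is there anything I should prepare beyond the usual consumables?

The combination of INS-1 cells, a spin and prompt pulsing makes me think about surfaces. If I were spinning these cells onto a nanoporous polycarbonate membrane and sending the plasmid through its holes, I would expect very little to get in, even with PVP or fibronectin on the plastic. For that arrangement I would have about 12 nm of alumina put down by atomic layer deposition, since it improves delivery enormously.

Here, though, the spin only collects the cells so that I can change their buffer. By the time the pulse arrives, they will be floating in a cuvette with DNA all around them. They won't be resting on any pores, so there is no delivery membrane to coat. That holds regardless of why alumina helps in nanopore devices.

I need clean plasmid, an evenly resuspended sample without bubbles, our normal programme for this line and warm medium for recovery. I'll take standard cuvettes from the cupboard and follow the bench sheet as written.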